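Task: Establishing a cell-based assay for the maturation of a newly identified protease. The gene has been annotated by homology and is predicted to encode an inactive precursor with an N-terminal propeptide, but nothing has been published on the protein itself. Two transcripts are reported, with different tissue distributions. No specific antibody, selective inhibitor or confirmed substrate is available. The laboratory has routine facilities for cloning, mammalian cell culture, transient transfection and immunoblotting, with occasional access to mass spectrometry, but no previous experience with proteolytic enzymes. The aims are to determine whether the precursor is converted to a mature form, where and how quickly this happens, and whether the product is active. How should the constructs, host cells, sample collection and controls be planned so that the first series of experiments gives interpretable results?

I would start by comparing C-terminally tagged wild type with a catalytic mutant in HEK293T cells, blotting both lysate and medium. Use homologue alignments and AlphaFold to locate the propeptide and active site, then change the nucleophile to alanine (or the catalytic glutamate, for a metalloprotease). Choose FLAG or V5, placed internally if the C-terminus carries a targeting signal or anchor. Clone both transcripts if their proteins differ, prioritising the one with a complete catalytic domain. Give each its own mutant, since splice variants may be processed differently.

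Transfect 0.25 and 1 µg per six-well dish well, alongside empty vector and a well-characterised relative. Harvest at 24 and 48 hours, using serum-free medium for the last 16 hours and concentrating it. Collect any floating cells separately. Lyse with inhibitors including EDTA, and compare with cells lysed directly in hot SDS buffer, because proteases often activate during extraction.

Conversion of wild type alone suggests autoprocessing, whereas equal conversion of both implicates a host protease, since the mutant keeps its cleavage sites. Reduced conversion of the mutant suggests both routes, so compare cleaved signal as a fraction of the total. If neither converts, try a line from a tissue expressing that transcript, as an activator may be missing. Confirm any processing there too, as the route may depend on cell type.

Next, time conversion with a cycloheximide chase over eight hours. For a secretory protein, locate it using brefeldin A and Endo H, and use PNGase F to exclude glycosylation shifts.

Cleavage alone does not prove activity, nor do matching lanes mean the mutation failed. Test inhibitor-free immunoprecipitates with a class-appropriate activity probe or fluorescent casein at several pH values, using the mutant as background. Save mass spectrometry for mapping the new N-terminus.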